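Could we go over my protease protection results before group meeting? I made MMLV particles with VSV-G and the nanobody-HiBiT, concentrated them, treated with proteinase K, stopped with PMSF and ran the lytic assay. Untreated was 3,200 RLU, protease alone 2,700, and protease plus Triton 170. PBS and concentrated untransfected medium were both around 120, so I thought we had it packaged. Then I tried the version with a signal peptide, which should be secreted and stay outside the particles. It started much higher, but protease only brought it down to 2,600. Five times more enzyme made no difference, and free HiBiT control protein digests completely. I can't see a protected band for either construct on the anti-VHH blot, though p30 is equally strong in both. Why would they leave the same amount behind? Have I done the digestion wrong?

Your digestion looks fine: free HiBiT disappears, Triton takes the signal almost to baseline, and extra enzyme changes nothing. The shared 2,600 to 2,700 RLU most likely comes from the particles themselves, perhaps an internal component weakly activating LgBiT. That fits the equal p30, and neither of your blanks contains particles.

The other possibility is that a little of each nanobody is enclosed nonspecifically in particles or vesicles, although matching amounts would be a coincidence. The blank blot can't decide this, because HiBiT is much more sensitive.

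Make these alongside both constructs, then repeat the three treatments at equal p30:

- Make particles with untagged nanobody or no cargo. If they also leave about 2,600, it is particle background and becomes your blank. An old untagged prep could tell you today.
- Express each nanobody without Gag-Pol. Protected signal here points to vesicles, which an iodixanol gradient can help separate.
- Include Gag-nanobody-HiBiT as a positive control, if you can.

If the untagged particles read near 120, your signal is tag-dependent, and a HiBiT blot can check its size. If they match your samples, confirm expression in the cells and try recruiting the nanobody to Gag.

For group meeting, I'd say that you have a membrane-protected signal, but packaging is unproven until the tag-free control is in.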